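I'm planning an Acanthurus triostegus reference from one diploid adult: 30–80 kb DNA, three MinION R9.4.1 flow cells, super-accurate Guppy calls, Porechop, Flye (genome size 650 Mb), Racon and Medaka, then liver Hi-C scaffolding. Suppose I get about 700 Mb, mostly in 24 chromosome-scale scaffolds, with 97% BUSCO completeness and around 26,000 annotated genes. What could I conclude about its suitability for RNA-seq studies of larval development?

The DNA begins in an adult cell, but its sequence is essentially the one that fish carried as a larva. Once the tissue is sampled, delays expose it to nucleases and handling shears it, yet fragments of 30–80 kb would show that it came through well. Liver chromatin, once fixed, keeps the contacts that Hi-C needs, and recovery of 24 chromosome-scale scaffolds would indicate that these survived too. The adult source therefore leaves the relevant information intact.

During assembly, each locus arrives in two parental versions. In a heterozygous marine fish, Flye could keep both, and a larval transcript would then meet two nearly identical targets, splitting its counts or being discarded as ambiguous. This would need to affect a sizeable share of genes to undermine the reference. An assembly of 700 Mb is only about 8% above a rough size estimate, most of it lies in 24 scaffolds, and 26,000 genes is ordinary for a teleost. Extensive duplication would inflate both size and gene number, so a few local duplicates are much more likely. The duplicated BUSCO fraction and any half-depth contigs would reveal them.

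While passing through an R9.4.1 pore, a homopolymer can be miscounted, leaving small indels even after polishing. These may disrupt occasional gene models, but 97% BUSCO completeness argues against widespread damage, and an RNA read will usually align across a single-base error.

The assembly could reasonably be judged a suitable chromosome-scale reference for larval RNA-seq, including read mapping, gene-level differential expression and pathway analysis. Some transcripts used only in larvae may be missing from the annotation, and the larval reads themselves can be used to add them. Surprising claims about an individual gene's duplication, loss or frameshift would merit checking against the raw reads.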